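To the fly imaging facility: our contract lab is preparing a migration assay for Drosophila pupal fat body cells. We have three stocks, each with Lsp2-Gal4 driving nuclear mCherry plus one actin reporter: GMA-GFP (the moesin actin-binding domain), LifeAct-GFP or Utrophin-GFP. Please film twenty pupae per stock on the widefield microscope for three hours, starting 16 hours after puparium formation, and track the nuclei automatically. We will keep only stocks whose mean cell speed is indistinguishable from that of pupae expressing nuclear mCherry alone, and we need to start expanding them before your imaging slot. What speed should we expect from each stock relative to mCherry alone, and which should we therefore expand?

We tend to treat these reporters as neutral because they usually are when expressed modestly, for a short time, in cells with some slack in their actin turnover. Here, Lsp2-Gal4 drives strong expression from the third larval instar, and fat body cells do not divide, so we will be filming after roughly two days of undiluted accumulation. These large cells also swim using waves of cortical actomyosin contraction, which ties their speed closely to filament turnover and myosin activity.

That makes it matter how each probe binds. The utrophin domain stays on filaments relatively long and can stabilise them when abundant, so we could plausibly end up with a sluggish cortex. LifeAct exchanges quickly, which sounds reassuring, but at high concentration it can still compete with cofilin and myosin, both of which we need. We have been assuming that a plausible mechanism of interference predicts an actual change in speed. By that logic GMA would be safest simply because we have not named a mechanism for it, although it also accumulates and binds filaments. Can we really rank the stocks that way? We cannot, and further argument about binding will not tell us which these cells tolerate.

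Here we depend on what has been found experimentally. With this driver, LifeAct-GFP tends to spare migration, so the competition we worried about seems not to matter much. Utrophin-GFP does slow the cells. GMA-GFP also shifts their speed, apparently lowering it, for reasons nobody has pinned down. This knowledge covers few transgenes, and only tracking our own stocks against mCherry alone would expose a difference between insertions.

We should expand LifeAct-GFP only, expecting roughly the control speed. Utrophin-GFP should be slower and GMA-GFP probably slower, so both risk rejection, although we cannot put a sound percentage on either. We should film the mCherry-only pupae on the same days to confirm the choice.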